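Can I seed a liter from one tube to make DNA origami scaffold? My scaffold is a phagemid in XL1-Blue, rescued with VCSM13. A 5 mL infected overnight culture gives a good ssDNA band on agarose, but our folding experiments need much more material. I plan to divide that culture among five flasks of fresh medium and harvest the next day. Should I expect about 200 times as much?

Test that before committing a liter, because your estimate assumes that daughter cells keep secreting. In DH12S with M13KO7, ssDNA output depends on how many cells were infected at the outset. Expanding them afterward can leave nothing detectable, and infecting at OD600 0.05–0.1 gives several-fold less than at 0.6. Surplus helper does not compensate.

Your strain and helper may behave differently. Experience across labs is mixed, and phage display cultures are routinely diluted successfully.

Infect small duplicate cultures at OD600 0.1 and 0.6, using pfu = 3 × OD600 × 8 × 10⁸ × mL. Also dilute an infected overnight culture 200-fold, as you propose. After overnight growth, precipitate the particles from 1 mL of each. Digest them for an hour at 42 °C in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K, then run a 0.7% gel.

If the diluted lane matches the best undiluted one, go ahead. Otherwise, grow all five flasks without helper, infect each at the better density, and leave the volume alone.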